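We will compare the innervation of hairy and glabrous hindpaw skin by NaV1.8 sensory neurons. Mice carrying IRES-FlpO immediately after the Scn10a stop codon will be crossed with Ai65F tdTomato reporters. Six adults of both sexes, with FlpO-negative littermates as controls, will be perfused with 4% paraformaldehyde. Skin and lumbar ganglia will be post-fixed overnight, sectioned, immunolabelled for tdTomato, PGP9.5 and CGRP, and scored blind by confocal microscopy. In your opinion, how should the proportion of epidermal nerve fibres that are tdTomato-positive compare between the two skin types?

Let's start with what the counting method assumes. It was developed on human skin biopsies and needs PGP9.5-stained axons crossing a recognisable epidermal boundary. Mouse glabrous skin suits that well. Hairy skin has thinner epidermis and follicles carrying NaV1.8-negative mechanoreceptor endings, which could lower our proportion if counted. Confocal stacks separate these from free epidermal endings, so the effect should be small.

The reporter, in turn, relies on efficient recombination and records expression history. FlpO could miss weakly expressing neurons or permanently mark transient expressers. However, the unmyelinated neurons supplying most epidermal endings express Scn10a strongly into adulthood, giving it months to act, and the knock-in follows the native locus. To create a regional difference, errors would have to affect a large population in one skin type preferentially, which is unlikely. Our ganglion sections would reveal gross under-labelling.

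Both epidermises draw mainly on peptidergic and non-peptidergic nociceptors, and both classes largely express NaV1.8. We should therefore expect a similarly high tdTomato-positive proportion in hairy and glabrous skin, roughly 80% or more of PGP9.5-positive fibres, including most CGRP-positive ones, with essentially none in FlpO-negative littermates. Fibre density may differ even though the proportion changes little.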